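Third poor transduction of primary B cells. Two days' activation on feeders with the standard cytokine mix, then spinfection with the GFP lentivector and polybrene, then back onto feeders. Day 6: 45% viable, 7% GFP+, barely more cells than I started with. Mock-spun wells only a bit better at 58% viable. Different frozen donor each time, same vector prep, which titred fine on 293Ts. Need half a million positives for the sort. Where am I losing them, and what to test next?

You probably have two problems: poor survival from the culture or handling, and poor vector entry. The mock's 58% viability shows that much of the loss happens without vector, and three donors make a bad vial unlikely.

I'd suspect polybrene and spinning first, then the feeders or cytokine mix, then thaw damage. If your mix has IL-4 alongside IL-21, the IL-4 can cut survival and expansion, especially on high-CD40L feeders. Separately, if the envelope is VSV-G, B cells express little of its receptor, LDLR, so 7% is unsurprising despite a good 293T titre.

Split one donor into undisturbed cells, spin only, spin with polybrene, your current transduction, and vector on RetroNectin without polybrene. If you use IL-4, add undisturbed and transduced wells with 10 ng/mL IL-21 alone from seeding, and drop IL-4 if these give more live GFP+ cells. Count live CD19 cells after thawing, before transduction, a day later and on day 6, excluding feeders from the GFP gate. If undisturbed cells don't expand severalfold in either mix, check feeder CD40L and mycoplasma, and replace the cytokines. If only the treated mocks suffer, drop polybrene or use 2 to 4 µg/mL, spin at about 800 g for 45 minutes at 32°C, and wash afterwards.

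If survival recovers but GFP doesn't, a baboon envelope (BaEV) pseudotype with RetroNectin or Vectofusin-1 is your best bet.

At 7%, half a million positives means about seven million live cells, or fourteen million allowing for sort losses. Once growth is fixed, you could simply scale up, or sort fewer and expand them on fresh feeders.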